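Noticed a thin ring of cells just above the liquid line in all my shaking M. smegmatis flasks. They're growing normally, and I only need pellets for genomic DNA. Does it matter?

No, that ring is normal for M. smegmatis and won't affect your genomic DNA. The cells are waxy and stick to the glass where the swirling medium wets it. Leave the ring behind, pellet the suspended culture and carry on.

For the prep, a few things help:

- About 10 ml at an OD600 of 0.8 to 1 is plenty for most purposes, and these cells lyse more easily than old stationary ones. Spin at 3,000 to 4,000 g for 10 minutes, and freeze the pellets at -20 °C if you aren't extracting that day.
- Resuspend thoroughly before lysis, since clumps reduce the yield. Lysozyme at about 1 mg/ml overnight at 37 °C, followed by SDS, proteinase K and a CTAB cleanup, gives long DNA. Bead beating is quicker and fine for PCR or short reads, but shears it.
- If the ring gets heavy or the culture turns grainy, check that the medium contains 0.05% Tween 80 from a reasonably fresh stock, and fill flasks to about a fifth of their volume.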